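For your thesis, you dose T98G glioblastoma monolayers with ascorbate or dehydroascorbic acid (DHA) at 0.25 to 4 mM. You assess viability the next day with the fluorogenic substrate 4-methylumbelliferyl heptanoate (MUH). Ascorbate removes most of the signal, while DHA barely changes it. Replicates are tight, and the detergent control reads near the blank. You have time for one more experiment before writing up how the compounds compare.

**Which result most needs confirming, and why?**

The flat DHA result does, however tempting it is to confirm the ascorbate drop. MUH reports total esterase activity and can stay near control when DHA-treated wells hold as little as half the cell protein. Tight replicates and a working detergent control cannot show that activity per cell stayed constant.

**What should the remaining experiment be?**

Prepare separate 24-hour and 48-hour plates, seeded to keep the readings linear. Read MUH, immediately wash, and fix the same wells in cold 10% trichloroacetic acid. Stain with 0.4% sulforhodamine B (SRB), rinse with 1% acetic acid, dry, and dissolve in 10 mM Tris base. Read absorbance at 520 minus 620 nm. Compare both assays as blank-corrected percentages of control at every dose, and count parallel wells, since the gap is known from only a few lines.

**What if SRB and counts fall while MUH holds steady?**

Report both assays, but conclude from SRB and counts that DHA is active, although less potent than ascorbate. Claim killing only after a dead-cell stain, because slower growth also leaves fewer cells.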